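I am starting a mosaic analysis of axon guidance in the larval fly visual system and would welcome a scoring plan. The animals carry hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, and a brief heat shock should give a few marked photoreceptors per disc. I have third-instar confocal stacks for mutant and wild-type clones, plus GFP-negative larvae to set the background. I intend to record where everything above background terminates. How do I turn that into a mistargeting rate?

Begin every stack by identifying Bolwig's nerve and leaving it out of the tally. Tub-Gal80 should not be relied on to keep this larval optic nerve dark. It passes the lamina, so your rule would give each hemisphere a spurious deep projection, which matters greatly with so few clones.

Your GFP-negative animals show only autofluorescence. Add siblings that carry every transgene but were never heat-shocked. Expect a single bright bundle running from the mouth-hook region over the disc, down the stalk and into the larval optic neuropil. This control also tests the pattern in your stocks, which is worthwhile because it rests on little published evidence. That lone bundle is no reason to reject a sample, whereas a wholly green photoreceptor field suggests missing Gal80.

Next, accept only axons connected to labeled cell bodies in the disc. Assign their types with markers, such as Senseless for R8, which normally projects past the lamina. Divide wrongly terminating axons by all accepted axons of that type, and compare with identically scored wild-type clones.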